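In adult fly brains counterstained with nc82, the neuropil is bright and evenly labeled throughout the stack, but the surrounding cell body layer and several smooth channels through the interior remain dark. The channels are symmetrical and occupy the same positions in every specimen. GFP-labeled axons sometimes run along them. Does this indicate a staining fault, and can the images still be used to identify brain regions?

This is normal nc82 staining, and the images are well suited to identifying brain regions. The antibody recognizes Bruchpilot, a presynaptic active zone protein, so it labels synaptic neuropil and leaves the cell body layer largely dark. The symmetrical channels are axon tracts, which have few synapses, and that is why your GFP axons follow them. The large midline opening is the esophageal foramen.

Use the tracts as landmarks alongside the antennal lobes, mushroom bodies and central complex. Compare single sections or thin substacks with Virtual Fly Brain, since full projections obscure boundaries. For more precise assignments, register the nc82 channel to a template such as JRC2018.

If you want the tracts labeled too, anti-Neuroglian (BP104) works well, although it is a mouse antibody like nc82.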